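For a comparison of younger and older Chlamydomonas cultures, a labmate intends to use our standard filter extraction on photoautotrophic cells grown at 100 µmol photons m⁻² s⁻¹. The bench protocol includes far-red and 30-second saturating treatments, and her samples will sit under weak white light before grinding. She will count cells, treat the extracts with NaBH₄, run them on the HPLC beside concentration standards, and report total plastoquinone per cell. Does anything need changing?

Data of this kind arise when an extract containing both oxidized plastoquinone and reduced plastoquinol is treated with borohydride. All of it then runs as plastoquinol, so one calibrated peak gives the total, including both the stored material and that serving photosynthesis.

The lighting deserves a moment's thought, because it matters when the result is a percentage reduction. In photoautotrophic Chlamydomonas on filters, five minutes of weak white light favoring photosystem II leaves around two-thirds of the total reduced. The 30-second saturating reference leaves only around half, even if DBMIB is present to block reoxidation. Someone measuring redox state should test their most reducing light against that reference in divided cultures, and try giving the reduced fraction ahead of an uncapped index.

Her result, though, is the total per cell after chemical reduction. Whatever share was reduced at grinding, the borohydride converts the rest, and neither light reference appears in her arithmetic. The ordinary procedure is right:

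1. Count each culture and collect a known volume containing 10–15 million cells on a glass-fiber filter.
2. Grind the filter rapidly in dry ice-cold ethyl acetate, treating younger and older cultures alike.
3. Clear the debris, prepare the extract for HPLC as usual, and record its final volume.
4. Reduce an aliquot with 5 mM NaBH₄, noting any dilution.
5. Run the aliquot and convert its plastoquinol peak area to concentration using standards reduced in the same way.
6. Multiply that concentration by the dilution factor and the extract volume, then divide by the number of cells on the filter.
7. Repeat for each replicate culture, and compare the two ages using their means and spread.

She needs no far-red or saturated filters for this question, and no additional lighting control. She should go ahead and report the amount per cell as planned.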